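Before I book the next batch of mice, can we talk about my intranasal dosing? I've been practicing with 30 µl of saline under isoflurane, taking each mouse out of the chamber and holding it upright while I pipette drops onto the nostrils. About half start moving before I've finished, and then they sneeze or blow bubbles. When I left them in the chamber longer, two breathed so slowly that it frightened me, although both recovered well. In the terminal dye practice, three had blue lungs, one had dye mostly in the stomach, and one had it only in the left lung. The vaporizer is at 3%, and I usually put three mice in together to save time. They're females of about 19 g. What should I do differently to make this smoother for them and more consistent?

Anesthetize one mouse at a time. With three together, exposure varies and each opening lets gas escape, which probably explains both the waking and the slow breathing. Your 3% is reasonable, as is 30 µl for lung delivery.

1. Load the pipette first, then induce at about 1 L/min oxygen, usually for two to three minutes.
2. Go by the mouse, waiting for no toe-pinch response and regular breathing at roughly one breath per second. If breathing becomes much slower or gasping, remove her immediately.
3. Hold her tilted back about 45 to 60 degrees, with her neck straight and mouth gently closed, without pressing her throat.
4. Give drops of about 5 µl, alternating nostrils and letting each be inhaled. Aim to finish within 20 to 30 seconds.
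5. If she stirs or bubbles, stop. Once her nostrils clear, return her briefly to the chamber, then finish and record the interruption.
6. Keep her inclined for another 30 seconds, then watch her recover in a warmed cage.

Stomach dye usually means she was light enough to swallow. One left-only result may reflect sideways tilt or chance. If mice still wake early, plan two 15 µl halves with reinduction between them.

Three good fills out of five is a decent start. Before booking the full batch, try another five with dye, aiming for at least four bilateral fills.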